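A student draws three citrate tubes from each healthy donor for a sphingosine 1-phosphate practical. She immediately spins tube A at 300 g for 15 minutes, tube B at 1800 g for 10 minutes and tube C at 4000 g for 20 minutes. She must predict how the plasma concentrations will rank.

1. What is the usual prediction, and what does it miss?

Platelet removal alone suggests A > B > C. However, prolonged hard spinning can lift S1P slightly, possibly by squeezing erythrocytes.

2. Which ranking is more likely?

Platelet-rich A should be far higher, followed by C and then B, provided B has lost most of its platelets.

3. How should she verify this?

She should count platelets first, since clearance differs inexplicably between labs, and then compare S1P within each donor. Reports conflict, so the rise may not appear.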